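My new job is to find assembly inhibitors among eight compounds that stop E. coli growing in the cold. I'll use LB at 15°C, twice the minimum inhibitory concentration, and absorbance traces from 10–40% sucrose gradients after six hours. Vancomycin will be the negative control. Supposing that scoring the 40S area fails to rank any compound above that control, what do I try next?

The score treats everything in one size window as one substance. A window can't tell its occupants apart, so equal signals needn't mean equal things. DNA selections have this trouble: salt lets uncut guanine-rich strands fold and run with cleaved ones, and inactive sequences score as catalysts.

My window holds real 50S precursors, but under these conditions vancomycin can fill it too. Lysis is the unconfirmed explanation, and there's too little evidence to predict the height. I'd be overestimating precursor in the control, and might discard a real inhibitor for merely matching it.

A drug that ignores ribosomes is no guaranteed blank, so I'll compare its trace with vehicle before raising any doses. Then I'll repeat with [14C]-uridine added alongside the drugs, harvesting at about four minutes and one hour and tracking RNA release. Compounds giving early peaks go forward to primer extension for immature 23S rRNA and mass spectrometry for assembly factors. Finally, I'll wash out and chase with 1000-fold unlabeled uridine, allowing three hours for label to reach mature particles.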